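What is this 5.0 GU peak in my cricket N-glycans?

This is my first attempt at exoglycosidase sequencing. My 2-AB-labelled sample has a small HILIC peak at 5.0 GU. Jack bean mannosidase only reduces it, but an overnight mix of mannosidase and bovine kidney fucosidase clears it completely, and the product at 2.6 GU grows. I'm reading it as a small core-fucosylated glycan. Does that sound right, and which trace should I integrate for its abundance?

It might contain no fucose at all. Man3GlcNAc2 with one extra GlcNAc runs near 5.0 GU, and that extra residue hinders mannosidase, which core fucose does not do. Look at your fucosidase certificate, because the bovine kidney product can include up to about 0.2% β-N-acetylglucosaminidase. Given all night, that can apparently clip off the GlcNAc, after which mannosidase yields Man1GlcNAc2 at 2.6 GU. A core-fucosylated glycan would finish in exactly the same place.

The most useful next tube is your starting sample with glucosaminidase and nothing else, run next to an untreated portion. If the peak drops to around 4.3 GU, it has terminal GlcNAc. Follow up with mass spectrometry. Relative to Man3GlcNAc2, an extra GlcNAc gives +203.08 Da and fucose gives +146.06 Da. Don't count the peak as fucosylated before doing both.

The side activity is a likely cause rather than a demonstrated one. You can check by treating a non-fucosylated, GlcNAc-capped standard with your vial, using identical quantities and time, and watching for GlcNAc loss.

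Integrate the undigested trace, as mannosidase already removes some of your peak.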